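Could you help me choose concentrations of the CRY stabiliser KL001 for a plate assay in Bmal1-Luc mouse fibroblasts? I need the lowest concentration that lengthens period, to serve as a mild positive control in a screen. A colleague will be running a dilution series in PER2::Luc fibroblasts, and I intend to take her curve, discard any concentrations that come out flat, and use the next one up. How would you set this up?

A threshold read straight from her curve could exclude a concentration that works in your cells. In mouse SCN slices, constitutive CRY1 induction lengthens pCry1-Luc period at an inducer dose that leaves PER2::Luc unchanged. For KL001 in fibroblasts, a mismatch in either direction is only a risk to check.

Put both cell lines on one pilot plate, using one drug stock. Include vehicle, her highest inactive concentration and a clearly active one. Calculate lengthening against each line's own vehicle wells, then choose your control from the Bmal1-Luc response.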